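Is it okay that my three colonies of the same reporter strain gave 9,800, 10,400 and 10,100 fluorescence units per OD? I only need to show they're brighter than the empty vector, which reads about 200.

Yes, that's fine. Your three colonies average 10,100 units per OD with a standard deviation of 300, which is only about 3% variation and very good agreement for separate cultures. They are about 50 times brighter than the empty vector, so the scatter has no bearing on your conclusion.

To present it, plot the three individual values with their mean beside the control. You could write, "The reporter strain gave 10,100 ± 300 fluorescence units per OD (mean ± SD, three colonies), compared with approximately 200 for the empty vector." Note the medium, growth stage, wavelengths and gain in your methods, because the units are arbitrary and only comparable between samples read with the same settings.

Describe the difference as roughly 50-fold rather than giving a precise ratio, since small shifts in a low control reading move that number considerably. Even if the control read 300, the reporter would still be more than 30 times brighter.

A difference this large doesn't need a statistical test to be convincing. If it is going into a paper and the 200 came from a single culture, include three empty vector colonies whenever you next run the reporter, so that both groups have replicates. For simply showing that the strain is brighter, you already have what you need.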